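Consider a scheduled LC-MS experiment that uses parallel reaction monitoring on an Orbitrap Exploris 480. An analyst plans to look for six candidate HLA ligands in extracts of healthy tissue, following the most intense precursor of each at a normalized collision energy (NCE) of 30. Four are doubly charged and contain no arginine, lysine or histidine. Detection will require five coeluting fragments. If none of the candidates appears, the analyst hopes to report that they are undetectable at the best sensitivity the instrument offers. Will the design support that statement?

The design supports only the narrower statement that nothing was detected at NCE 30. Four targets have a charge greater than their number of basic residues, and such precursors tend to have lower optimal HCD energies. The best value can be about half the default, even when judged by the fifth strongest fragment. A trace ligand may thus miss the five-fragment criterion at 30 and meet it after tuning. Choosing the most intense precursor is no safeguard, since that is often the very form affected.

Energies should be established before the tissue is run. Each synthetic peptide is infused, and each charge state from 1+ to 4+ is fragmented at NCE 4 to 42, in increments of 2, with five scans per setting in randomized order. The optimum is the setting with the greatest mean intensity for the fifth-ranked fragment, counting only those at least three residues long. Tuning of this kind improves detection in targeted LC-MS. The analyst should schedule all six targets at their measured optima, determine detection limits in matrix, and report negative results against those limits.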